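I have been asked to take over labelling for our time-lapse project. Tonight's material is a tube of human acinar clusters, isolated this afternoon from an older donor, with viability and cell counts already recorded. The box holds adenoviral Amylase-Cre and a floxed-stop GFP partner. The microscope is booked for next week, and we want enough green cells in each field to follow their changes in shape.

I need lengthy contact with virus, and I need the amylase promoter still working afterwards. The incubator would cost me the second, since these cells rapidly lose acinar identity when warm. Chilling preserves that identity without preventing adenoviral transduction. So both vectors go in now, at MOI 100 apiece in serum-free medium, and the tube stays at 4°C until morning. Then I'll wash, plate with serum at 37°C, and allow five days for expression. Dark cells tomorrow won't worry me. Eventually I'm hoping for a little over a quarter labelled.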